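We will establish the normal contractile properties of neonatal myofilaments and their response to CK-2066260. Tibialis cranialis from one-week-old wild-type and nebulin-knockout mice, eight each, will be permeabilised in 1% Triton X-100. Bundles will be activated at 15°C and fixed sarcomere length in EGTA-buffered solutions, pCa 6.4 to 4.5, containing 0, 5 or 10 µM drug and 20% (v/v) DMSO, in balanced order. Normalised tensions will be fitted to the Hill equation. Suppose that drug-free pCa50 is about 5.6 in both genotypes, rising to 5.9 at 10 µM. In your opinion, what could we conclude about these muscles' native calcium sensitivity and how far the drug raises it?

Your tension readout depends on the free calcium reaching troponin, on thin filament activation and on how cross-bridges attach and generate force. Anything affecting those steps can move pCa50, and the ingredient that concerns me is the DMSO. At 1% or less I would expect little trouble, but 20% is about 2.8 M. At that level it substantially changes water activity and can be expected to alter myosin kinetics and depress force. Because attached cross-bridges help activate the thin filament, both the midpoint and the Hill slope can change. Normalising would hide the force loss without correcting either.

The calcium axis is also uncertain, since that much solvent can alter pH and EGTA equilibria. Calcium buffering by EGTA is so pH dependent that an error of 0.1 pH unit shifts pCa by roughly 0.2, most of the size of your drug effect. I would not predict the net direction of these solvent effects, but they could readily be large enough to matter.

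If the drug were inactive, all three curves should coincide, because they share the solvent and the order is balanced. The shift is therefore good evidence of sensitisation. Its size need not carry over to aqueous conditions, however, because DMSO can change both the filaments' starting state and the drug's tendency to occupy its hydrophobic binding site. Your drug-free curve cannot reveal this, and a plausible value of 5.6 does not validate it.

You could conclude that 10 µM CK-2066260 roughly halves the calcium needed for half-maximal tension in 20% DMSO at 15°C. You could not establish native sensitivity, its equality between genotypes or the normal size of the drug response. I would use matched DMSO at 1% or less, which a 10 mM stock easily allows, and add a solvent-free curve, reporting maximal tension as well as pCa50.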